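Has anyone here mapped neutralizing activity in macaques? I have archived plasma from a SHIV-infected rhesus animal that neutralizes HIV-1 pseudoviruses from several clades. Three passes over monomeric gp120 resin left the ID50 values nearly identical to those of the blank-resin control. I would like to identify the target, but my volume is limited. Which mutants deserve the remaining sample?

Most people would reach for apex mutants first, but reserve plasma for the N332 supersite too. In humans, up to about half of broad N332-dependent plasmas deplete poorly on gp120, so your resin cannot exclude that site. Run single and double supersite glycan knockouts beside their parent pseudoviruses, since adjacent glycans can substitute for each other. Consistent titer drops in four or more backgrounds outweigh the resin result. Human findings vary between labs and may not carry over to macaques, so check agreement between adsorption and knockouts in each animal.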